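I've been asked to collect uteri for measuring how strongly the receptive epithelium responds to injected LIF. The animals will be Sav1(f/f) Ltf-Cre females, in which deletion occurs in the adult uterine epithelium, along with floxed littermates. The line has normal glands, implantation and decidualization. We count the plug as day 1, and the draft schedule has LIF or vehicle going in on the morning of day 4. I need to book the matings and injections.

The Sav1 mice that need a later injection are the gland-deficient Pgr-Cre ones. Their uterus approaches receptivity about a day late, so LIF restores attachment on day 5 after failing on day 4. Ours carry Ltf-Cre, have their glands, and implant and decidualize normally. That means they become receptive on the ordinary schedule, and day 4 is the morning I want. I'll book the matings, give LIF or vehicle to both genotypes on day 4, and collect the tissue as drafted.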